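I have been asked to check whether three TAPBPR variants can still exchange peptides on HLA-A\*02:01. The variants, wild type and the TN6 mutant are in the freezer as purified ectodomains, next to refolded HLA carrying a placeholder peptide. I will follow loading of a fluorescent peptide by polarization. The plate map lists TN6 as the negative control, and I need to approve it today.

I will keep TN6 as the negative control. It misleads when overexpressed with its native transmembrane domain and tail in tapasin-knockout cells, where it still restores surface HLA-A\*02:01, probably by chaperoning nascent molecules. That assay needs an anchor that takes TAPBPR to the surface before rescue can stand in for editing. My wells, however, contain purified, already folded HLA, which TN6 fails to bind, and nothing is being newly synthesized. I will run the plate as drawn and read loading faster than the TN6 background as catalyzed exchange.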